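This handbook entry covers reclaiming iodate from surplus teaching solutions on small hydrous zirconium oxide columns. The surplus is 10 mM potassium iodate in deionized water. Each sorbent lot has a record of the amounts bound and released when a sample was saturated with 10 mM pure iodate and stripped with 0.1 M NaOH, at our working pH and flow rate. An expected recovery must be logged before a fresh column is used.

1. Compare the feed with the lot test. Concentrated pure iodate leaves a resistant residue that overstates losses for more dilute, sulfate-bearing water. Here the two solutions are the same, so the record applies directly.
2. Divide the recorded amount released by the amount bound, and log that as the expected recovery. Roughly 80 to 90 percent is normal, because this loading leaves some iodate that alkali does not remove.
3. Multiply that fraction by the column's saturated load to predict the yield. No further loading test is needed, since the lot test already represents the job.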